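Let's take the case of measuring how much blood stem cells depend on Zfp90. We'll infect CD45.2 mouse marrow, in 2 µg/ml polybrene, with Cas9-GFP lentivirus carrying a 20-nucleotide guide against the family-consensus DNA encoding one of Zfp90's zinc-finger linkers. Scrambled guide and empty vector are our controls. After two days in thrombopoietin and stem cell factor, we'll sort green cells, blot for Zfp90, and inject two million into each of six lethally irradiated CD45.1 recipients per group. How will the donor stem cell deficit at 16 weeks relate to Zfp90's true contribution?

We should expect the deficit to overstate Zfp90's contribution, possibly by a great deal, and we could see a large one even if Zfp90 were dispensable.

The reason is our guide. Cutting elsewhere matters when other genes carry a closely matching sequence beside a usable PAM, which is uncommon for a guide chosen to be unique. Here we have chosen the consensus for the TGEKP-type linker, which recurs in hundreds of mouse zinc-finger genes, often several times in each. The neighbouring sequence is conserved too, so many copies will keep the PAM. We will therefore disrupt many transcriptional regulators at once. The simultaneous breaks will also cause deletions within zinc-finger gene clusters and provoke p53-dependent arrest or death, to which blood stem cells are very sensitive. Such damage reduces engraftment whatever Zfp90 does.

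Our controls cannot subtract this, because neither scrambled guide nor empty vector cuts the genome appreciably. The blot can confirm that Zfp90 is lost, but tells us nothing about what was lost with it, and six recipients will simply reproduce the same bias.

Before transplanting, we should replace this guide with two or three against unique coding sequence outside the zinc-finger array and conserved KRAB region, and add a control that cuts once at a neutral locus. A deficit shared by those guides and rescued by guide-resistant Zfp90 is one we could attribute to the gene.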